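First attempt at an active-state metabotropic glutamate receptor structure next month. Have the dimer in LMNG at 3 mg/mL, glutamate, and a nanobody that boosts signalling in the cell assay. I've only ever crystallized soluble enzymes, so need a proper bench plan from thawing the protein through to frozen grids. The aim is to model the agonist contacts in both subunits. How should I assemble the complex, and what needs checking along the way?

Add glutamate first, since the nanobody probably prefers the active state and might otherwise shut an empty pocket, even from a distance, keeping glutamate out.

- Beforehand, confirm nanobody binding by analytical size exclusion with glutamate.
- Thaw 0.5 mg on ice and spin at 20,000 g for ten minutes.
- Add 10 mM neutralized glutamate, wait 30 minutes, then add three nanobodies per dimer. Incubate for an hour on ice.
- Run Superose 6 in 20 mM HEPES pH 7.5, 150 mM NaCl, 0.002% LMNG, 0.0002% CHS and 10 mM glutamate. Confirm co-elution by SDS-PAGE.
- Concentrate to 3 to 5 mg/mL (100 kDa cutoff), add one extra nanobody per subunit and spin.
- That day, apply 3 µL to glow-discharged 1.2/1.3 gold grids at 4°C and 100% humidity, blot for three to five seconds and plunge into liquid ethane.

Screen for intact dimers and varied views. Refine the extracellular domains locally in C1, aiming for 3 Å or better to assess each pocket independently. Closure does not prove occupancy, so compare both pockets at the same contour before modelling glutamate.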